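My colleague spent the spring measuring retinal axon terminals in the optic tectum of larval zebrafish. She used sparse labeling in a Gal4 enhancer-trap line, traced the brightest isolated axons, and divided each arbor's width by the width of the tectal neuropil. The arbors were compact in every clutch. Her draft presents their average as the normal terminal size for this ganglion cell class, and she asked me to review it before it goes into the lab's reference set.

Averaging bright cells across clutches is standard, but every clutch carried the same driver. If it restricts growth, the average describes stunted axons however many she traces. That remains only a possibility for this line, and compact terminals may be normal. She should check whether other known types are smaller in this line than in others. She should then measure her class with an independent driver and the same reporter and protocol, identifying it without using arbor size. Until those measurements agree, her value should be marked as line-specific and possibly too small.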